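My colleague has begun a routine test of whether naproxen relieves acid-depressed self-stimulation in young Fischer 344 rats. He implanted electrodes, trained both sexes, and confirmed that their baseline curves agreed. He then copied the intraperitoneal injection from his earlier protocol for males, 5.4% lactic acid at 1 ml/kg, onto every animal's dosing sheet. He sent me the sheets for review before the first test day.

The female sheets need changing, because equal baselines do not imply equal acid sensitivity. Around 1.8% should lower their maximal rate as much as triple that concentration does in males. At 5.4%, they may barely press and still be impaired a fortnight later, invalidating the naproxen comparisons.

He should titrate upward separately in each sex, keeping females below 5.4%, until maximal rates fall partially and similarly. Every rat must regain its original baseline before another injection. This also checks the ratio, which has slender support and mixed results elsewhere.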